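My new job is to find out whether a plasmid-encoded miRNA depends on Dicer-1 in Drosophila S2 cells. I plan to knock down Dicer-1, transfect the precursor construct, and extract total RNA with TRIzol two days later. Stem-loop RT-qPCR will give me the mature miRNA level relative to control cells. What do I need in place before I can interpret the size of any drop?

Stem-loop assays can detect precursor-encoding plasmid, even with a hydrolysis probe. Plasmid carried into my fly RNA could therefore mask a real drop and mimic Dicer independence. A blank no-RT well won't settle this, since most plasmid signal needs reverse transcriptase. I need DNase-treated and mock-incubated aliquots of one sample, each run with and without the enzyme. A lower normalized level after digestion points to carryover. Pure plasmid, digested and undigested, goes alongside to show whether digestion brings it near background. I will DNase-treat both groups before reverse transcription and judge the knockdown from those values.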